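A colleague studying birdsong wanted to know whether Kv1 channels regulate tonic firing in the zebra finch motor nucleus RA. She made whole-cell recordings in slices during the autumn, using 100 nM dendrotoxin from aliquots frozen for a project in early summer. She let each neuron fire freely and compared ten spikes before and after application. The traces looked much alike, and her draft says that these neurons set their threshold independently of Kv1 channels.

The draft's conclusion needs evidence that the channels were actually blocked. Dissolved dendrotoxin can weaken in the freezer over weeks, even when handled as the supplier recommends. These aliquots were months old, so similar traces might appear whatever the channels do. Adding birds would not resolve that ambiguity.

Her first job is to try the same batch, on the same rig and tubing, in a preparation known to respond. Rodent Purkinje cells are suitable, because their spontaneous inhibitory currents should increase. Success would support the activity of the toxin used in the finch slices. Failure would not date the loss, and she would need to repeat the work with fresh toxin, as she would if no leftovers remain. She can also plot response against aliquot age, although uniformly old stock may give an uninformative flat line.

For a repeat, she should log the dissolution date, decide exclusions in advance, and aim to finish in about four weeks. Support for that cutoff is slight, and older stock that passes a concurrent control is usable.

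The measurement also needs tightening. Cerebellar nuclear neurons offer a rough guide to scale: expect threshold to drop by 1.5 to 4 mV and firing to rise by 15 to 20 percent, though finch cells may differ. A freely firing cell may depolarize in toxin, inactivating enough sodium channels to hide that drop.

With fast synaptic transmission blocked, she should first measure rate at zero current, then inject steady current until the voltage between spikes matches baseline. Threshold should come from an average of at least 50 peak-aligned spikes, read at 10 V/s. Next she should give increasing one-second steps and measure maximum sustained firing over the final 200 ms. Plotting each neuron separately will expose opposing changes in width or interspike voltage.

For now, the draft should list aliquot ages and call the finding inconclusive. A small somatic role becomes defensible once activity is verified and the confidence intervals rule out meaningful effects.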